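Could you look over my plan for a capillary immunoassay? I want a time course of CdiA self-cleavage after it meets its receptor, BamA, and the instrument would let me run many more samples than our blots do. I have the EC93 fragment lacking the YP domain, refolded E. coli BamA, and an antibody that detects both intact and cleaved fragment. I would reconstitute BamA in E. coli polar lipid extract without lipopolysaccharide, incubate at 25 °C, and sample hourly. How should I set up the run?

Change the lipid to DMPC (14:0 phosphatidylcholine) before booking the instrument. Cleavage of this fragment can be undetectable in polar extract even when both proteins work, and a different detector does nothing to the reaction in the tube. Extract is well established for Bam-catalysed barrel folding, but that does not validate it for cleavage.

Reconstitute BamA in DMPC and take a second portion of lipid through the same steps without protein. Add 1 µM fragment, diluted from urea, to about 2.5 µM reconstituted BamA and to a matching amount of empty liposomes. Keep both steadily at 25 °C, because DMPC melts near 24 °C. Stop samples in denaturing buffer at zero and at every hour up to four.

For each capillary, divide the cleaved peak area by the sum of the cleaved and intact areas. By four hours, expect over 70% cleavage with BamA and about 10% without it. Plot both curves, and attribute to BamA only the cleavage above the empty-liposome value at the same time.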